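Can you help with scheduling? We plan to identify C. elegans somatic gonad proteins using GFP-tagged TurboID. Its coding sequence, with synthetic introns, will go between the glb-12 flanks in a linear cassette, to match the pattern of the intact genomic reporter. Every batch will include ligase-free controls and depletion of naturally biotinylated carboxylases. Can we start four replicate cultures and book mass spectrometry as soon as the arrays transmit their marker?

Most people would ask about endogenous biotinylation, but your depletion and controls cover that.

The schedule rests on part of a locus behaving like the whole. Sequences within a gene can decide which tissues use it, so a transgene lacking them may be inherited perfectly well and stay off where it is needed. Yours omits the glb-12 introns. You could pay for four replicates of background, or of proteins labelled elsewhere, and call them a gonad proteome.

Without the native introns, these flanks don't drive somatic gonad expression, even with synthetic introns present. Missing enhancers are the probable explanation.

No new cloning is needed. Allow a day to amplify and purify short products covering intron 1, introns 2–3 and intron 4. Inject each at 2–6 ng/µL with the enzyme cassette at 25 ng/µL. Then schedule imaging of at least ten animals from several lines, and make both the large cultures and the booking conditional on seeing GFP in the somatic gonad.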